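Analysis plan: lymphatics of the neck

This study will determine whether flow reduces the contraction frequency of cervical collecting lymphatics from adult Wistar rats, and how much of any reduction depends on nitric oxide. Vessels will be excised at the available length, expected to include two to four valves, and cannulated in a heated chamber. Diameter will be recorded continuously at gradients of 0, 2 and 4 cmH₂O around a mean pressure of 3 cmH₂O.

Valve count will be fixed before the main study, because pooling lengths could conceal a response. In duodenal-region mesenteric lymphatics from young Sprague–Dawley rats, mounted on tips near 100 µm, segments with three or four valves rarely show flow inhibition at these gradients. Most two-valve segments do. Low shear is the likely explanation, although the comparison is not like-for-like. Our vessel bed and strain differ, so we will begin with a check.

1. A few two-valve and longer segments will be prepared from the same animals and mounted on the same resistance-matched pipettes, filled with Krebs containing 0.5% albumin.
2. After 45–60 minutes at 3 cmH₂O and 37°C, they will be superfused with albumin-free Krebs. Inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O will each be held for two minutes.
3. Inclusion will require recovery to at least 75% of baseline amplitude within ten minutes at 3/3.
4. Nonresponders will receive 1–10 µM acetylcholine to assess their endothelium. If neither length responds to flow despite working endothelium, we will report no inhibition under these conditions, without declaring the bed insensitive to flow.
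5. The main study will use two-valve segments unless longer ones respond reliably in plain solution.
6. Each vessel will undergo the pressure series before and after 20–30 minutes of 100 µM bath L-NAME. We will not escalate to 1 mM, which weakens mesenteric contractions even without flow.
7. Frequency at each gradient will be divided by that run's 3/3 frequency. The paired change in this ratio after L-NAME will be averaged by animal and reported with a confidence interval.

Luminal L-arginine at 1 mM lets most long mesenteric segments respond, but competes with L-NAME, so surviving inhibition would not establish independence from nitric oxide. Since our question does not require long segments, all conclusions will rest on unsupplemented vessels tested as their own controls.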